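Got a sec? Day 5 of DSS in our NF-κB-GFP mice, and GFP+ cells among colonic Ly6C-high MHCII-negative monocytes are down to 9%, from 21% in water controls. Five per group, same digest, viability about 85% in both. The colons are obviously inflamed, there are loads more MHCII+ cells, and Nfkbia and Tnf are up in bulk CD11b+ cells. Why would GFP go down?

My best bet is that the gate holds different cells in the two groups. DSS brings in a flood of blood monocytes that haven't had time to make GFP, while those that have responded may gain MHCII and leave your gate. Your extra MHCII+ cells fit that, and either process could lower the percentage while NF-κB activity rises overall.

Start with your existing files. Plot Ly6C against MHCII on live CD11b+ cells, excluding neutrophils and eosinophils if your panel allows, and compare GFP frequency and intensity in the Ly6C-high MHCII-negative, double-positive and Ly6C-low MHCII+ populations. Calculate cells per colon if you have counts, since 9% of a fivefold larger population is about twice as many GFP+ cells.

- If GFP+ numbers rise, or the signal sits in the double-positive cells, recruitment and maturation are the likely explanation. Report numbers and percentages for all three populations.
- If GFP is low across all three, your RNA signal may come from other CD11b+ cells, especially neutrophils, and the monocytes could really be dampened by sustained stimulation. Sort the subsets and repeat Nfkbia and Tnf, adding GFP mRNA.
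- If the Ly6C-high gate has gained high side scatter events, granulocytes may be diluting it. Tighten the gate now, and exclude Ly6G+ and Siglec-F+ cells next time.

For the next run, I'd take days 0, 3 and 5, add counting beads and CD64, and include blood to see how much GFP the monocytes arrive with. Set the GFP threshold for each subset using a DSS-treated reporter-negative mouse, because autofluorescence changes with inflammation and maturation.

If it's still unclear, give cells from both groups 100 ng/mL LPS or medium for four to six hours. Similar GFP induction argues against tolerance. If sorted monocytes have high target transcripts but little GFP, stain sections for nuclear p65, which avoids both reporter lag and activation during the digest.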